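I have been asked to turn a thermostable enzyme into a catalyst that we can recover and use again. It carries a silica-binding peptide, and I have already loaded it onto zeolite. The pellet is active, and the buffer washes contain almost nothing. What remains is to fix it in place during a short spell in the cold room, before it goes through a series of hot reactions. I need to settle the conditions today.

The choice that matters most is to crosslink with about 10% glutaraldehyde, final concentration. For 5 mg of zeolite carrying roughly 20 µg of enzyme, I will mix 40 µL of 25% stock with 60 µL of 50 mM phosphate, pH 6, rotate for 1.5 hours at 4 °C, and wash three times.

My instinct was to protect activity with 0.5%, but that could leave about half the enzyme removable. The peptide binds reversibly and zeolite has no amines, so the proteins must be linked to each other, which is probably slow in the cold.

Clean washes cannot reassure me, since the peptide alone survives them. I will give an aliquot three five-minute rounds of 1 M betaine, pH 6, at room temperature, beside an uncrosslinked control that should release its enzyme. Active eluates mean I need more crosslinking, whereas reduced total activity suggests inactivation or restricted diffusion.

Ten percent rests on few enzymes and is no proven optimum. If material allows, I will try 0.5% to 10% and keep the lowest dose that stops elution and preserves activity.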